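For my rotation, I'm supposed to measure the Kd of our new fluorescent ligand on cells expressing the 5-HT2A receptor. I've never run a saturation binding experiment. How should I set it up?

Incubate a fixed number of cells with increasing ligand concentrations, with and without an unlabelled blocker. The difference is specific binding, and the Kd is the concentration giving half its maximum. Assuming adherent cells and a plate reader or imager, I'd start like this:

1. Seed about 30,000 cells per well the day before in a black, clear-bottom, poly-D-lysine-coated 96-well plate. Include untransfected cells and ligand-free wells.
2. Prepare 10 to 12 twofold dilutions spanning about 0.1 to 10 times the expected Kd or wider. With no estimate, try threefold steps down from 1 µM. Use HBSS with 20 mM HEPES and 0.1% BSA, keeping DMSO constant and below 1%.
3. Wash off the medium, since serum contains serotonin. Add vehicle or 10 µM blocker for 30 minutes. Ketanserin is usual, but choose mianserin if your ligand is derived from ketanserin.
4. Add ligand to both sets in triplicate, keeping the blocker present, for 100 µL final. Incubate for two hours at room temperature in the dark.
5. Wash twice quickly with ice-cold buffer and read immediately, with gain set so the brightest wells don't saturate.
6. Fit total and nonspecific binding together with a one-site model, then repeat on three separate days.

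Treat the first plate as a range finder. Compare one, two and four hours at a low concentration, where equilibrium is slowest, and use a time when binding has stopped rising. If specific binding doesn't plateau with concentration, extend the range. If the Kd is around 1 nM or below, check that doubling the volume doesn't change it, since cells can deplete the ligand.

Flow cytometry is better for cells that detach easily, while no-wash confocal imaging or NanoBRET (with a tagged receptor) suits ligands that wash off quickly.

Before starting, ask whether your ligand is an agonist. If so, use a longer incubation at 4 °C, because internalisation would distort the Kd.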